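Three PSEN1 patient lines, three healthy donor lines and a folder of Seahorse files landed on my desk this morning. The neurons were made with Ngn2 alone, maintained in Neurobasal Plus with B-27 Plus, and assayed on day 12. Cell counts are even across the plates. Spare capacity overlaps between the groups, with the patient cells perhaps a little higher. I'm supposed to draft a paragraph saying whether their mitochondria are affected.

Vulnerable neurons can produce numbers like these when they are young and well supplied with antioxidants. The supplement probably absorbs the extra oxidative stress in patient cells, leaving their reserve intact. I can't call these mitochondria unaffected yet.

I'll request a new differentiation in which all six lines move to 2% B-27 minus antioxidants when doxycycline ends on day 5, with feeds every three days. That becomes the main comparison. We need plates for day 20 as well as day 12, because our induction may take that long to expose a deficit. I'd only expect one by day 12 if we co-induced miR-9/9* and miR-124.

My endpoint stays maximal divided by basal respiration, with nonmitochondrial oxygen use removed from each. I'll also check nuclei, maturation markers and CellROX staining.

Experience elsewhere is inconsistent, and the antioxidant explanation isn't proven, so parallel wells on complete B-27 will test it here. If the patient lines fall behind only after withdrawal, my paragraph will say they are vulnerable under reduced antioxidant support. Today's draft will say the result is inconclusive.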